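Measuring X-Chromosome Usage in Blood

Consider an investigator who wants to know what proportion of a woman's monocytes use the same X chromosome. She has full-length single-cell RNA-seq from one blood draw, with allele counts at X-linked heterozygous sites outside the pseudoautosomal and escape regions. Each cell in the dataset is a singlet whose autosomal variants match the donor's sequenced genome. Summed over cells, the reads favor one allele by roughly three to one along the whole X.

The ordinary reading, that about three quarters of these cells share an active X, is appropriate.

Such a ratio needs more care when it comes from bulk RNA with variants called from the same reads. A bulk library can be imbalanced throughout the genome, possibly because it contains material from several individuals. In that setting, two autosomes of similar size to the X go through the identical analysis, and a folded (major-allele) estimate of 0.60 or more on either disqualifies the sample.

Here, however, every cell has been matched individually to one genome. There is no hidden second contributor, and the cells can be counted directly.

Sort the cells into two groups according to the X-linked alleles they express, leaving aside those with too few informative reads. If the groups contain a and b cells, with a the larger, report a/(a + b) with a binomial confidence interval. Counting cells prevents deeply sequenced ones from dominating. The result describes the sampled monocytes, and identifying the favored X as maternal or paternal requires family information.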